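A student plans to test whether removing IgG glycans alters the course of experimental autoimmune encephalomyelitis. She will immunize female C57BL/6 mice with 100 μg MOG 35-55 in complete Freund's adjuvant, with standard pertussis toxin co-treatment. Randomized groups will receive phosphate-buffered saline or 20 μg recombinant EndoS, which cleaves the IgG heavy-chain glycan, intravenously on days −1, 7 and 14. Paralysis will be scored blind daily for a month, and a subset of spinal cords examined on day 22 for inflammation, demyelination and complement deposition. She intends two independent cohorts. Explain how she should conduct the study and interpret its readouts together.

She should mix treatments within cages, use endotoxin-depleted EndoS, and fix group sizes, humane endpoints and the day 22 subset beforehand. Serum lectin blots or mass spectrometry should confirm IgG deglycosylation, including after later doses, when antibodies against EndoS could reduce its activity.

Daily scores should be analysed with the mouse as the unit and cohort as a factor, reporting incidence, onset, peak and cumulative severity. Cords should be scored blind at matched levels.

Disease induced by this peptide is driven mainly by T cells and can develop without antibody. That limits how far a negative result generalizes, but the comparison still tests whether IgG glycans modify its course.

Milder paralysis with less demyelination and complement deposition in both cohorts would support a contribution from glycan-dependent IgG effector functions. Similar inflammation would point towards reduced tissue injury, whereas fewer infiltrates would also suggest reduced recruitment or priming, and could itself explain lower complement staining. Unchanged scores and histology despite confirmed cleavage would mean that these glycans contribute little in this model.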